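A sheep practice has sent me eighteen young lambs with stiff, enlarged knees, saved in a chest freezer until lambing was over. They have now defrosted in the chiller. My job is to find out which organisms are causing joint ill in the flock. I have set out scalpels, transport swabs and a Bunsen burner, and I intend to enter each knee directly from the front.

These knees are covered in thawed, woolly skin, which can shelter bacteria from a passing flame. My blade would carry the survivors inside. After removing wool and dirt, I'll wet the skin with 70% alcohol, wait until it is dry, clear away flammables and flame for 2–4 seconds. Even then I expect stray growth, so each lamb's soundest-looking opposite joint gets swabbed first as a control. Organisms found mainly in diseased knees will count most. I am borrowing from limited piglet evidence, so I'll tally mixed plates from the first batch.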